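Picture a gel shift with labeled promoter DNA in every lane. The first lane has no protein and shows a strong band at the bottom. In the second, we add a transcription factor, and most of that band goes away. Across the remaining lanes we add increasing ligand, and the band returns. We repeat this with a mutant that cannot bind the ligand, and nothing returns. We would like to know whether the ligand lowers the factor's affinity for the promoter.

It is tempting to say yes, but that assumes all the vanished DNA was in soluble complexes. Protein can also drag DNA into a nonspecific precipitate, and a ligand that prevents this brings the band back while barely touching affinity. Both explanations need ligand binding, so both predict our mutant result.

First, titrate the protein against the promoter and unrelated DNA of similar length. If both vanish or lodge in the wells without discrete bands, suspect aggregation.

Second, account for the probe. Load equal amounts, image the wells too, and measure free probe F, complex C, well signal W and smear. Divide each by the total in the DNA-only lane, because a lane's own total conceals losses. The missing fraction is 1 − F − C − W − smear.

Third, ask the central question: what falls as F rises? If C falls, release is plausible. If C holds while well or missing signal falls, suspect solubilization.

Fourth, prepare protein alone and protein with DNA, each with and without ligand, and repeat with the mutant. Look for cloudiness or pellets. Dilute aggregates can be invisible, so compare signal in solution before and after centrifuging.

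Fifth, measure affinity in cleared solution, perhaps by microscale thermophoresis. Run complete titrations without ligand, with saturating ligand and with a nonbinding analogue. If the spin removes much material, your concentrations are wrong, so use less protein or adjust salt or detergent.

Sixth, divide Kd with ligand by Kd without. Accept weakening only when it clearly exceeds replicate uncertainty and the analogue's effect.

Evidence on how often this happens is thin, so check your own protein. With specific binding, clear wells, conserved signal and lost complex matching the gain, free probe is a sound readout. And unchanged affinity still leaves room for regulation in cells through other sites or partners.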